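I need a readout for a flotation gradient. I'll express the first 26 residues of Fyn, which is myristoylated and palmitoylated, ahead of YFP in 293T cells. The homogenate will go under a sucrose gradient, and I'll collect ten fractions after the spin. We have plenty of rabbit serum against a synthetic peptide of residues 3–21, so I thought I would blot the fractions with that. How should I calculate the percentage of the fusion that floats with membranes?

Calculate it from an anti-GFP blot. Gly2-dependent acylation can stop a serum against an unmodified N-terminal peptide from recognizing intact protein, even after SDS-PAGE. This is known for one serum on short Plasmodium calpain–YFP fusions, so your Fyn serum is at risk, though not certain to fail. The lipids are what carry your fusion up the gradient with membranes. A serum that missed the acylated form would make those very fractions look empty and give too low a percentage.

1. Make a G2A version of the fusion, and express it in parallel with wild type.
2. Lyse a portion of each culture in RIPA with 5 mM EDTA and protease inhibitors. These are your unfractionated samples.
3. Homogenize the rest without detergent, run the two gradients, and collect equal fractions.
4. Separate equal volumes of the fractions by SDS-PAGE, with both unfractionated samples on each gel. Transfer to nitrocellulose and block in 5% milk.
5. Probe with rabbit anti-GFP, initially at 1:5,000, and record unsaturated signals. Locate the floating fractions with your usual membrane marker.
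6. Strip the blots and apply the peptide serum, initially at 1:250.
7. Divide serum signal by GFP signal for the unfractionated samples. If wild type falls clearly below G2A, the serum undercounts it. Don't convert that shortfall into a percentage myristoylated, because G2A also loses the palmitoylation that depends on myristate.
8. For each construct, calculate percent floating as 100 × (summed GFP signal of the fusion in floating fractions) ÷ (summed GFP signal of the fusion in all ten).

Count every fraction with a fusion-sized GFP band, including any that the serum leaves blank, and report the percentage from step 8.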